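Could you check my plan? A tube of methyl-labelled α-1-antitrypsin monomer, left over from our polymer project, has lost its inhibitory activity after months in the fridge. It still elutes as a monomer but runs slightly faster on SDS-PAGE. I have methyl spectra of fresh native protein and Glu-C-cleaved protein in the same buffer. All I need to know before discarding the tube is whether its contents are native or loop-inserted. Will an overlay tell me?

Yes, use the references you have. Glu-C causes trouble when small shifts against a polymer are interpreted structurally, because its cut leaves the inserted strand four residues short and moves nearby methyl peaks. That work needs a chymotrypsin reference cut at P1–P1′. You only want to distinguish native from inserted protein, and those states differ throughout the spectrum. Record the stored sample under the same conditions as your references, overlay all three, and see which overall pattern it follows. If both sets of peaks appear, you have a mixture.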